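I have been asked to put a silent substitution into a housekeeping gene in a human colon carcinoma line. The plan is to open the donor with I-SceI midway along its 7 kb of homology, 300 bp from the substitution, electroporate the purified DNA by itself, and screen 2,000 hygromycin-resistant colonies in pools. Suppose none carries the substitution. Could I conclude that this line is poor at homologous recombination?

That would assume the donor reaches the nucleus fit to recombine, yet it travels with its ends already exposed. When a substrate can be lost on the way to a reaction, a blank result may reflect supply as easily as activity. Free ends encourage integration, but they probably also give degrading enzymes somewhere to start.

Here I could be blaming the cells for my own digest. I would also be scoring only the substitution, and sequence beside a break can be replaced with the chromosomal version during repair. Both effects would make me underestimate recombination.

In electroporated fibrosarcoma cells, cutting beforehand yields roughly a third of the colonies obtained by cutting inside the cell, and targeted clones can be missing altogether. Even the better route gives at most a few per thousand resistant colonies. For my line this is only a suspicion, but it is enough to block the conclusion.

I will move the site about 1 kb from the substitution, keeping homology on either side. Then I will pilot 10 micrograms of circular donor plus 13 micrograms of nuclear I-SceI plasmid against pre-cut and uncut donor, equalizing DNA with empty vector. I will correct for plating efficiency, and score both junctions separately from the substitution.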